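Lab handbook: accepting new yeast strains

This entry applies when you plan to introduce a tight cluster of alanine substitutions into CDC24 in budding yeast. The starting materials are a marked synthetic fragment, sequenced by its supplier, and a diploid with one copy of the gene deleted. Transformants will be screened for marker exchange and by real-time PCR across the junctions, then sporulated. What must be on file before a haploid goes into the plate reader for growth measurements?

1. Record junction-positive strains as unconfirmed, because PCR only locates the marker. With one fragment design carrying dispersed CDC24 substitutions, haploids can pass yet be wild type at one or both sites nearest the 5′ end. Whether clusters behave likewise isn't established.
2. Sequence the whole allele from each haploid's genomic DNA against the design, because missing substitutions go untested.
3. If losses recur, try a centromeric plasmid, which needs no integration. Sequence those haploids too, as better retention is unproven.
4. Release strains for measurement when every intended change is present.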